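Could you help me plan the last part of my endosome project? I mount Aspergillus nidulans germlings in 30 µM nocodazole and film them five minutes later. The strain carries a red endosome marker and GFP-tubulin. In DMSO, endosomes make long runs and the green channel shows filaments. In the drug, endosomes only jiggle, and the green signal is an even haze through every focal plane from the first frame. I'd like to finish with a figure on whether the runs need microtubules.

Keep 30 µM and collect your replicates. Doses in the hundreds of micromolar are needed when bundles survive a brief treatment, as they can in Podospora. Your even green haze shows that microtubules are already gone in the very cells you film, so a higher dose would only add toxicity risk. Compare run frequency and speed across whole movies against matched DMSO controls, and include a washout to test recovery. Sensitivity reports differ between labs, so keep checking the green channel each session. Reversible arrest would support microtubule dependence.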